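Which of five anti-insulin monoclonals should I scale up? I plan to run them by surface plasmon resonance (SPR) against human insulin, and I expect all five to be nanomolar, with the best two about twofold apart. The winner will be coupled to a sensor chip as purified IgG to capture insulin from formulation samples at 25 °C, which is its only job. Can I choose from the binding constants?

Yes, choose by SPR. You would need more if these antibodies were going to become B cell receptors. An anti-insulin clone that looks about twofold weaker as IgG can hold insulin roughly ten times longer than its rival as IgM on cultured B cells, so close candidates for that job are best compared on cells. Yours will work as purified IgG on a chip, which is the format SPR measures.

1. Couple each IgG with the chemistry you will use on the final sensor. Keep the density low enough to limit mass transport and rebinding while still giving a clear signal from an analyte as small as insulin. Put an irrelevant IgG on the reference surface.

2. Run at 25 °C in a buffer that matches your diluted samples. Inject human insulin from about a tenth of the expected KD to ten times it, including buffer blanks and one repeated concentration.

3. Follow dissociation until the signal has clearly fallen. Return to baseline between injections, using the mildest regeneration that works.

4. Subtract the reference and blank traces, then fit all concentrations together with a 1:1 model and inspect the residuals. Calculate KD = koff/kon and half-life = 0.693/koff.

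5. Repeat on freshly prepared surfaces to see whether the twofold gap exceeds the variation between runs. Treat clones that you cannot separate as tied.

6. Put the leaders through repeated capture and regeneration, and note how much binding capacity each keeps.

Matching the coupling, buffer and temperature to the finished sensor matters most, because it makes the screen a direct test of the job. Expressing the clones on B cells would add nothing to this choice. Scale up the tightest binder that holds insulin through your readout, and break any tie by how well it survives regeneration.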